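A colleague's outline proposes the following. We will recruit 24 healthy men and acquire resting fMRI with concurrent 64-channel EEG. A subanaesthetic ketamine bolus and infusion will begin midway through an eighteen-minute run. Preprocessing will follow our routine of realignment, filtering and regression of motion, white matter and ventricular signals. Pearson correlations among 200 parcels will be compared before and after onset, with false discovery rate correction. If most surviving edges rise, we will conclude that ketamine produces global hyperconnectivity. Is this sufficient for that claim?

The detail that stands out is that an edge-by-edge contrast across ketamine onset will be cleaned in only one way, by tissue regression. In this setting, that choice gives mostly increases. Remove noise components identified by independent component analysis (ICA) from the same scans, and significant changes become much more numerous and mostly decreases. You are likely to get the result you hope for without learning that another accepted pipeline would support the opposite headline. False discovery rate correction offers no protection against this.

The drug probably adds motion or physiological artefacts that survive your regression and mimic connectivity. However, ICA may also discard neural signal, so simply switching pipelines would not settle the matter.

No extra scanning is needed. Please amend the analysis as follows.

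1. Keep your tissue model as the reference. Use 24 motion terms and a 0.01 Hz high-pass filter in it and in both further models.

2. Run ICA, identify noise components with FIX or a similar classifier, and fit a second model that includes their time courses.

3. Randomise the phases of each added time course until it correlates below 0.1 with the original. Fit a third model using these in place of the real noise regressors.

4. Repeat the same edge tests under each model and tabulate significant increases against significant decreases.

If the second and third models move the balance similarly, suspect nonspecific loss of signal from the extra regressors. If only the second moves it, the content of the components is responsible, be it artefactual or neural. Expect the latter with ketamine, where regressor count alone does not account for the reversal.

Should all three agree, state that direction. Should they differ, with drug-related noise substantial or unknown, try ICA first as the working analysis, present the conventional result alongside it, and replace the hyperconnectivity claim with a statement that the direction depends on the clean-up.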